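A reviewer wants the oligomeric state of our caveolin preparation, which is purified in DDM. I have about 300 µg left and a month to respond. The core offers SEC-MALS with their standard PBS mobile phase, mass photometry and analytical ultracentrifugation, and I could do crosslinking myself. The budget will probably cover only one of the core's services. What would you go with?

I'd choose sedimentation velocity analytical ultracentrifugation. It runs in your own DDM buffer, resolves mixtures, and lets you separate the protein's mass from that of the bound detergent, which is what the reviewer will care about. In plain PBS, SEC-MALS would strip away the DDM and probably leave your caveolin aggregated or stuck on the column. Mass photometry needs very little protein, but empty micelles add background and the mass includes detergent.

Book now, and confirm that the core can collect both 280 nm absorbance and interference data and analyse a protein-detergent complex. Together, the two signals give the amount of bound DDM, and SEDFIT with GUSSI can then estimate the protein mass. For a large oligomer, expect an uncertainty of a subunit or two.

I'd run 400 µL each at about 0.3, 0.1 and 0.05 mg/mL, which uses 180 µg and tests for concentration dependence. Around 40,000 rpm at 20 °C is a reasonable start, with 0.02 to 0.05% DDM. Supply matched buffer, ideally from the final gel filtration, without glycerol or DTT if possible. Avoid spin concentrating beforehand, since that also concentrates micelles, and ask for the samples back.

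Meanwhile, use about 20 µg for crosslinking, trying 0.1 to 2 mM BS3 for 30 minutes at room temperature in HEPES or phosphate, then quenching with Tris. Run a gradient gel with an untreated control, because caveolin oligomers can survive SDS. Treat this as supporting evidence, since incomplete crosslinking undercounts subunits.

If the core will equilibrate its column in your DDM buffer and do conjugate analysis with UV and refractive index detection, SEC-MALS becomes an equally good and usually quicker choice, needing about 100 µg per injection. It's also the best fallback if the centrifuge is booked up. I'd only pick mass photometry if most of your sample were lost.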